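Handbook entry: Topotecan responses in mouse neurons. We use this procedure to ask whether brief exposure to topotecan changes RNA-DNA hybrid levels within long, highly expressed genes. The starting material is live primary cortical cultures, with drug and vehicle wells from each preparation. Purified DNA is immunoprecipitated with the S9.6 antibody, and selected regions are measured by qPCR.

Standard harvesting puts SDS straight onto treated cells, which can conceal induction. Detergent destroys drug-trapped topoisomerase I before it rejoins DNA, and the remaining nicks appear to release nearby hybrids. Vehicle wells largely escape this loss.

1. Remove topotecan and rinse with warm PBS, because trapping reverses once the drug is gone.
2. Incubate all wells in drug-free medium for 15 minutes at 37°C. This is the essential step, since only active enzyme can reseal its cuts.
3. Aspirate and scrape into room-temperature SDS/proteinase K buffer. Keep and record identical intervals, because hybrids may change during recovery.
4. Add a hybrid-containing spike-in before the pulldown to correct for capture efficiency. Divide target percent input by spike-in percent input, then divide drug by vehicle. This does not correct extraction losses.
5. On first use, compare immediate and delayed lysis at strongly transcribed genes, looking for greater induction with the delay. The timing comes from limited camptothecin work in human cancer cells and may need adjusting for neurons.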